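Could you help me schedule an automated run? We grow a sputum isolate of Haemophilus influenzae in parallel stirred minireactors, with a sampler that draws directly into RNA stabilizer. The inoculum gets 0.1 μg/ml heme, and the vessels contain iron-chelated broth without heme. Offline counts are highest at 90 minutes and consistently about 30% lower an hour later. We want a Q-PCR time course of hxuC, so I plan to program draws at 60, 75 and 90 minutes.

Change the inoculum before programming the sampler. Your later loss casts doubt on those earlier draws, since starving cells can yield erratic RNA even at their highest counts. Stabilizer only preserves what was already there.

Run vessels seeded with about 2 μg/ml heme alongside lower doses, and keep plating through 150 minutes. Nobody has pinned down how early the problem begins, so compare total RNA and hxuC yields among independently seeded vessels from the first draw onward. Proceed with the smallest dose that maintains viability and gives repeatable yields and clear induction.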